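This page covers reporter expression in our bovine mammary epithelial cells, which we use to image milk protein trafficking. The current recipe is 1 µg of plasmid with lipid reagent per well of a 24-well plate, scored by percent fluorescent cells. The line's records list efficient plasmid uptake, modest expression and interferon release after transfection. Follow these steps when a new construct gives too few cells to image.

1. Titrate plasmid down through 1, 0.5, 0.25, 0.1 and 0.05 µg in triplicate. Cells that react to foreign DNA may suppress expression, so the standard amount can overshoot about tenfold.
2. Use your full lipid volume in every well, so that only the DNA changes.
3. Do not replace the missing mass with empty vector, because cells can sense that too.
4. Score at 24 and 48 hours, and keep the smallest dose giving a near-maximal positive fraction with usable brightness. This check matters because the benefit is not established in bovine cells.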